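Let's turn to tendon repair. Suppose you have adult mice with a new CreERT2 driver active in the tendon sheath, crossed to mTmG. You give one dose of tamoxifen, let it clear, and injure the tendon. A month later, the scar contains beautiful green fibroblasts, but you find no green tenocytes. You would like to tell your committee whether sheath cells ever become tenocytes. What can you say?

You can say only that you detected none. Brightness makes a recombined cell visible, but tells you nothing about how many cells recombined. After one pulse, two Rosa26 reporters can differ more than tenfold. With Wnt2-CreERT2, dim R26R-EYFP marks far more cells than mTmG. Mark too few progenitors, and a real fate can vanish while its neighbors glow. That ranking may not hold for your driver, so breed littermates carrying either reporter, dose them identically, and compare labeled fractions of live cells by flow cytometry. Then look for tenocytes with the more efficient reporter.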